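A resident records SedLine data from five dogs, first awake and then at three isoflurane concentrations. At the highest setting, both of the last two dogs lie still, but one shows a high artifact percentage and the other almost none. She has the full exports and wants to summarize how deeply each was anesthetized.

1. What would a quick summary get wrong? It might discard the first dog and call the second unsuppressed. Both could be heavily suppressed, because SedLine flags flat EEG only sometimes.

2. What should she check first? She should read raw EEG, suppression ratio and muscle activity together. Flat stretches with quiet muscles and acceptable impedance suggest suppression and should stay.

3. Would another drug look the same? It might not. Limited evidence puts average artifact at peak suppression above awake values for sevoflurane but below them for isoflurane and propofol, without explanation.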